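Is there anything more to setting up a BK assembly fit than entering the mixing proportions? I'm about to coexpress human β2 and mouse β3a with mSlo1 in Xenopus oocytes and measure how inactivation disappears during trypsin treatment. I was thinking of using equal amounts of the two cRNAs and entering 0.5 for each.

Yes. Despite expressing well alone, mouse β3a is underrepresented beside human β2, whose cRNA counts roughly sixfold more in oocytes. Your 0.5 would be far off.

Inject β2:β3a at 1:4, 1:8, 1:12 and 1:24, holding β2:α at 1:1 by weight, with the same stocks and oocyte batch. Those ratios still need converting: the effective β2 fraction is p = sQ2/(sQ2 + Q3), for injected β2 and β3a amounts Q2 and Q3. Fix the digestion time constants from each subunit alone, then fit each model to the whole series with one shared advantage s.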